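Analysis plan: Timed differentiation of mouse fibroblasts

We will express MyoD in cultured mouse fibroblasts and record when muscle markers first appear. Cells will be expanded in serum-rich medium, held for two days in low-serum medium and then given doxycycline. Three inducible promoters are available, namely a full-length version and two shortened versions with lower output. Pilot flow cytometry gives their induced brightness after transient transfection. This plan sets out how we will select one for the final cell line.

Simply selecting the dimmest promoter could give us cells that begin differentiating before doxycycline arrives, making marker onset look falsely early. Removing promoter sequence can weaken the off state along with the on state. Yeast GALL illustrates this: it is roughly 50-fold weaker than GAL1 when induced but leaks more in raffinose, probably because truncation splits the Gal4 site pair required for full Gal80 repression. That mechanism does not predict our ranking, so we will measure leak directly.

**Reporter lines.** Each candidate will drive the same fluorescent protein from a verified single copy at the same locus. The protein will carry no degron, so that weak expression can accumulate. The pilot data will be excluded from the ranking because copy number was uncontrolled.

**Primary measurement.** We will measure uninduced fluorescence at steady state in both media, using the serum lot intended for the experiment. Silence in the expansion medium will not be accepted as evidence of silence in low serum. Reporter-free cells grown in each medium will supply its autofluorescence.

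**Calculation.** We will compute leak as (uninduced candidate signal − matched autofluorescence) / (fully induced full-length signal − matched autofluorescence). A shared denominator lets us compare the amounts made prematurely, which each promoter's own fold induction would obscure. Signals indistinguishable from background will be reported as below detection.

**Selection.** We will follow induction and washout in individual cells with a destabilized reporter. Among candidates with adequate speed, strength and uniformity, we will choose the one with the least leak. If its output is excessive, we will test a shorter pulse or destabilized MyoD.

**Functional check.** Fluorescence cannot exclude rare commitment events. We will therefore count marker-positive cells in the final line just before induction and in untreated wells at the last time point. If these would obscure onset, we will shorten the holding period or add a second control over MyoD activity.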